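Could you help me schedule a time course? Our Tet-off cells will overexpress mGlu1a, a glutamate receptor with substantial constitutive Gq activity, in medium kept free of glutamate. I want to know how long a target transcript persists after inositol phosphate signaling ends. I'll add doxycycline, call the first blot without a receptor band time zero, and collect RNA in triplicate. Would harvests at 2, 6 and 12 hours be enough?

All those times depend on treating the disappearance of a protein as the end of its output. A heavily driven response can stay high while its support dwindles, because it had more than it needed. Something similar probably occurs in prostate cancer cells, where harsh chemical stress produces RNA–protein granules on schedule despite a knockdown that delays them under gentle stress.

Overexpression supplies the heavy drive in your system. If the last traces of receptor keep signaling, your clock will start early, and you could mistake continuing stimulation for a long-lived transcriptional memory.

The constitutive Gq-coupled receptor US28 shows such a reserve without ligand, probably through downstream saturation. About half its signal remains when 90% of the protein has gone, and it can signal strongly with no visible band. Whether mGlu1a does so needs a pilot. Blot and measure inositol phosphate accumulation in short windows at intervals after doxycycline, continuing for several days after the band fades. Set time zero where counts, divided by total incorporated label, reach those of receptor-negative cells, and only then book the harvests. If leaky expression keeps them above that level, you will need another way to stop signaling, such as a Gq inhibitor.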